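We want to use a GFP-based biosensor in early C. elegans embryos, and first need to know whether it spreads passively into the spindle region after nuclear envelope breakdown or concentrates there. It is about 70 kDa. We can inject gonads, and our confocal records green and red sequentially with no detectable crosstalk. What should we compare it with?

Best answer: Bleed-through is the usual worry with two colours, but your clean channels dispose of that.

The harder issue is that you will certify one thing as passive by its resemblance to another. If both are active in the same direction, the difference cancels and both look innocent. Worm feeding experiments run into this with L-glucose, an unmetabolised control sugar that can reproduce a response to real glucose and so disguise it as osmotic.

Most people would reach for 70 kDa dextran as your comparison. Unfortunately it piles up in the spindle region after breakdown, and no one knows why. A sensor that also piled up could pass your test.

Use polyethylene glycol (PEG), which doesn't do this as far as the limited evidence goes. Don't shop among dextran sizes, since they pile up nearly in step. Nonreactive rhodamine-PEG at 20–40 kDa is a sensible first try. Give it at least three hours after injection and view it alone: it should be shut out of intact pronuclei, then even out with the cytoplasm. Check that final level against free GFP in other embryos, and only then compare your sensor with it.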